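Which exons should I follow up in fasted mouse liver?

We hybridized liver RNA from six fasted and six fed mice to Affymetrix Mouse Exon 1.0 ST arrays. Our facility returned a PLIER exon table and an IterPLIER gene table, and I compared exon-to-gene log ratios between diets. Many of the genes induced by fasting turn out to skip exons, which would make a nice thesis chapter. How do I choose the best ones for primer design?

Your two tables come from different algorithms, and the skipping sits in induced genes. IterPLIER tends to report larger changes than PLIER, so normal exons look skipped in rising genes and included in falling ones. Before ordering primers, summarize both exons and genes with RMA. Recompute the splicing index as log2 exon change minus log2 gene change, and plot it against gene change. The correlation should be near zero. The evidence for this bias is from human samples, so plot your old values too. Then test the new candidates by RT-PCR.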